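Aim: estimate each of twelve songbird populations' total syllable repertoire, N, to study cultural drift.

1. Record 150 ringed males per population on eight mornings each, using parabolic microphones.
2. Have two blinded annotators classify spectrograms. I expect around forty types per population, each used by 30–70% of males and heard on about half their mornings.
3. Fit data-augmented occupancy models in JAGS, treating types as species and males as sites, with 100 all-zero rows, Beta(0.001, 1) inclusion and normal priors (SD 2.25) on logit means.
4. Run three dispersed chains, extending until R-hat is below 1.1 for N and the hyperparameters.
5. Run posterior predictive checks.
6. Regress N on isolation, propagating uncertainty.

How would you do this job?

Before building the model, let's work out how many syllable types we expect to miss. A male who uses a type on half his mornings has about a 1 in 256 chance of never revealing it over eight mornings. Even a type used by only 30% of males therefore escapes all 150 with a probability near 0.7 to the power 150, or roughly one in 10²³. Neighbours copy each other, so independence is optimistic, but even thirty effectively independent males would leave only about two chances in 100,000.

Data augmentation estimates how many types went entirely unheard, and here that number is essentially zero. The 100 extra rows are ample, and neither the inclusion prior nor the logit priors should matter much against such strong data. We would expect virtually every posterior draw of N to equal the observed count.

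That also makes trouble for the stopping rule. If N is constant in every chain, both the within-chain and between-chain variances are zero, so R-hat is undefined. We could keep extending twelve sets of chains to satisfy a meaningless diagnostic, then have no uncertainty to propagate.

Could rare types justify the model? They might if many were confined to one or two males, but that is far from the stated expectation, and the raw table would show it. Splitting or lumping types is a more plausible source of error. The two annotators address that, whereas the occupancy model takes their categories as given.

If the expected frequencies are about right, we can be very confident that the modelling risks considerable effort merely to return our counts. I would keep the recording and annotation, drop steps 3 to 5, and regress the observed repertoire counts on isolation. As the one precaution, we should confirm that types heard from only one or two males are essentially absent before calling those counts complete.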